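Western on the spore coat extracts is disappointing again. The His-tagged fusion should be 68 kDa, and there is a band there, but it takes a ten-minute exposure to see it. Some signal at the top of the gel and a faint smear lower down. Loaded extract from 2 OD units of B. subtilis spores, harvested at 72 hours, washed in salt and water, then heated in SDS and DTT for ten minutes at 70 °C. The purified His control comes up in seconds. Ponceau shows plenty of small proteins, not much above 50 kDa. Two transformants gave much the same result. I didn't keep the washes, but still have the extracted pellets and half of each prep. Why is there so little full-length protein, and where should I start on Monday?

My best bet is that most of the fusion is still in the pellets. Your extraction is mild, and the signal at the top suggests cross-linking into the coat, which increases as spores mature.

On Monday, boil the pellets for ten minutes in sample buffer with 4% SDS and 100 mM fresh DTT. Extract some of the reserved spores in 8 M urea, 1% SDS, 50 mM DTT and 50 mM Tris, pH 9.5, for 45 minutes at 60 °C. Run equal spore equivalents beside the original extract, ideally with wild type, and blot the stacking gel too. A stronger band means extraction was limiting.

Check transfer on the same run by staining the gel afterwards. Coat extracts are naturally rich in small proteins, but if large ones remain in the gel, use overnight wet transfer with 10% methanol.

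Also start a culture to sample about 5, 8 and 24 hours into sporulation, lysing with lysozyme and protease inhibitors, and keep the washes. A strong early band that shifts upward indicates cross-linking, so harvest earlier. Growing smaller fragments indicate proteolysis, so add inhibitors throughout. Weak signal at every stage points to expression, so try tagging the other end or changing the promoter.

If you only need to demonstrate surface display, anti-His immunofluorescence on intact spores avoids extraction altogether.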